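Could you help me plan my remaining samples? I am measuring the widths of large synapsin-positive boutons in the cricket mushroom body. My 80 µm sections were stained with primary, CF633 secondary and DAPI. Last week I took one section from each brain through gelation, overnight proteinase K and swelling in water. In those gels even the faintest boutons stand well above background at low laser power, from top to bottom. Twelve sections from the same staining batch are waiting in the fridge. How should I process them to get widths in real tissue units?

A rushed analysis would get the scale wrong by dividing every width by four. Gels swell by different amounts, and if yours reach 3.3-fold, that shortcut makes the boutons about 17% too small. Your effort belongs in calibration, because your staining can stay as it is.

Prestained sections often turn dim, as gelation and digestion remove dye and swelling dilutes what remains. When that hides structures, it is worth repeating both antibody incubations after digestion, since binding sites can survive the protease. Your faintest boutons, however, are already clear at every depth in fully expanded gels from the same brains and staining batch. Another round would cost at least four days and supply signal you do not need.

Proceed with your single staining as follows.

1. Keep one section from each brain unexpanded as a size reference. Image a few identifiable nuclei in the other sections before embedding them.
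2. Anchor those sections overnight in 0.1 mg/ml Acryloyl-X.
3. Polymerize at 37 °C for 2–2.5 hours.
4. Digest in 8 U/ml proteinase K overnight at room temperature, keeping conditions the same as last week.
5. Rinse, refresh the DAPI if necessary, and go straight into six 15-minute changes of water.
6. Image with last week's settings, confirming that the outlines remain clear throughout each stack.
7. For each gel, average the diameters of ten nuclei of a single cell type. Divide by the average for ten such nuclei in the matching reference section to obtain the expansion factor E.
8. Find the nuclei you imaged beforehand and register each pair of images with a similarity transform. Use a B-spline transform to reveal any remaining warping, and avoid badly deformed regions.
9. Divide each bouton width by the E of its own gel. For example, a measured width of 9.6 µm at E = 3.2 corresponds to 3.0 µm in the tissue.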